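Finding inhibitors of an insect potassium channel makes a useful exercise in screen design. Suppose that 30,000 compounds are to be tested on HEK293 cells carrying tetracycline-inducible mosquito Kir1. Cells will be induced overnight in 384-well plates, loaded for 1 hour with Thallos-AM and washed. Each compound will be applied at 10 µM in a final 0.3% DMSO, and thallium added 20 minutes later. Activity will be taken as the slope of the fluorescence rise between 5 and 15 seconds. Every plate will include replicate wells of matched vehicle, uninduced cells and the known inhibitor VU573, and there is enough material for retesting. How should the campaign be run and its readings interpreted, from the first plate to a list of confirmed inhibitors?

Every compound arrives with 0.3% DMSO, a solvent that can affect membranes and channels at high concentrations. To distort the screen, it would have to differ between wells or erase much of the signal. Here it is within the range HEK293 flux assays normally tolerate, exposure is brief, and vehicle wells receive the same amount. Any small effect is part of the baseline and will not create hits.

Begin with control plates to check uniformity and choose a thallium concentration giving a nearly linear rise from 5 to 15 seconds. Vehicle wells should rise steeply, while uninduced and fully blocked VU573 wells should rise slowly. Aim for a Z′ of at least 0.5.

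The library will then occupy about 94 plates at 320 compounds each. Divide each trace by its starting fluorescence, fit the slope, and calculate percent inhibition as 100 × (vehicle − compound)/(vehicle − VU573), using that plate's controls. Repeat failed plates, and select compounds whose slopes fall at least three robust standard deviations below vehicle.

Retest these in replicate on induced and uninduced cells. A Kir1 inhibitor should suppress the tetracycline-dependent flux, whereas compounds acting on the dye or endogenous transport will also affect uninduced wells. Run concentration series from fresh stocks of the survivors to obtain IC50 values, then test the best by whole-cell patch clamp. Those that reproducibly reduce both induced flux and Kir1 current form the confirmed list.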